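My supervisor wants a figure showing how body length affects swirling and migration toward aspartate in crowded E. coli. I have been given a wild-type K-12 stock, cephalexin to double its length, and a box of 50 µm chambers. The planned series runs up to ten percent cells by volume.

Ordinarily I would compare the stock with and without drug, but that can change stickiness along with length. Cephalexin can strongly boost Antigen 43 aggregation while single cells still swim normally. I will look for clumps in both cultures at ten percent, after my longest recording time. If this adhesin causes them, I will use Δflu throughout, confirming that untreated mutants match the parent's swirling and chemotaxis and that elongated mutants swim well and stay apart. Only then can I credit shape, and longer cells may well swirl less at equal volume fraction.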